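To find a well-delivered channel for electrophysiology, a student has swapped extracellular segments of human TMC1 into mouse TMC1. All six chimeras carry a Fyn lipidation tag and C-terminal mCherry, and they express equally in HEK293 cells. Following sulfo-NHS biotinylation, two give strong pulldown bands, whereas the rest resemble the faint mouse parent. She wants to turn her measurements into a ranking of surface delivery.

Write each band as B = S × e, with S the surface abundance and e the labeling efficiency. A chimera's gain is then (S/S₀) × (e/e₀), where zero denotes the parent. Loading controls cannot separate these factors.

Here e₀ is small: tagged mouse TMC1 reaches the surface yet labels poorly, unlike human TMC1. Lysine inaccessibility is the likely, though untested, reason. Extracellular swaps could therefore raise B with S unchanged.

We need a quantity independent of e. Coexpress EGFP-CAAX and collect confocal sections through clear cell edges, choosing cells blind. For pixel intensities G and R, with consistently set thresholds g and r, calculate each cell's Manders coefficient:

M = ΣG[G > g and R > r] / ΣG[G > g].

Include surface-targeted and ER-retained parents, expecting roughly 0.5 and near zero. Rank means from independent transfections, remembering that small differences are unvalidated.

Proximity does not prove insertion, so verify leaders in isolated plasma membranes, normalized to Na/K-ATPase, alongside the retained parent and an ER marker. A chimera passing both tests stays, however small its B.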